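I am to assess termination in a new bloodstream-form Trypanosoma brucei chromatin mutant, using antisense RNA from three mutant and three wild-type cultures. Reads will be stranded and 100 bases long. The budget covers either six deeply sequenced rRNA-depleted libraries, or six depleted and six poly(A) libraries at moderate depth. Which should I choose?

The first option rests on one figure covering several molecular populations, so a shift in one could disappear among the others. I am reminded of antibodies that bind a protein with either one phosphate or two, leaving conversion between them nearly invisible.

Depletion collects 10–100 times more baseline antisense, probably why it misses the local poly(A) peaks after base J loss. A fivefold rise in 2% of the pool reads as 1.08-fold at any depth. I could overlook a real defect.

Still, depletion is known to detect the broad rise after histone H4v loss, which selection barely shows. I will therefore split every sample between both preparations, calculate mutant-to-wild-type ratios within each, and examine both termination sites and whole units.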